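In closed, aerated deep-water lettuce hydroponics, about half the supplied manganese (Mn) turns up in neither the plants nor the remaining solution, even with chelated Mn (Mn-EDTA), pH held at 5.8 and most other nutrients balancing. Counting everything that leaves the solution as uptake then gives about twice the Mn measured in the plants.

The cause is unknown, although Mn may precipitate. Fresh solution shows nearly all the expected Mn, and the gap persists when roots are counted.

Across systems, the missing share ranges from none to over half. In aerated floating tomato, eggplant and cucumber, it is roughly a seventh of depleted Mn during vegetative growth and just over half during early fruiting. In nutrient-film lettuce at pH 5.6 to 5.7 and 0.27 mg/L Mn, tissue content can match depletion. Why systems differ isn't established, so check your own, including other nutrient-film setups, substrates and aquaponics.

Without tissue analysis, treat depletion as an upper bound on uptake and apply no fixed discount. Published tissue concentrations vary severalfold and cannot replace your own.

To check, follow Mn and potassium through one crop.

1. Analyze starting, refill and final solutions rather than trusting the recipe, and record volumes. Depletion is the starting amount plus all additions, including pH-control solution, minus the amount remaining.
2. Dry a few whole plants at 80 °C to constant mass. Weigh and analyze young leaves, mature leaves, roots and any other parts separately, alongside a reference material of known content. Young lettuce leaves alone understate uptake, because mature leaves can have two to six times their Mn concentration.
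3. Sum dry mass times concentration across tissues. Subtract the plants' initial content unless they started as small seedlings. Scale to the tank and compare with depletion.

If the totals agree within about 10%, depletion is a fair uptake estimate under those conditions. If only Mn falls short, use the tissue value and report the rest as unaccounted for. To look for it, first try analyzing an acidified solution sample and an acid rinse of the tank. If both elements deviate, check volumes and drying. Repeat when the crop, growth stage or system changes. The same test applies to nitrogen, phosphorus and calcium, which also show gaps in some systems.

A workable refill concentration (mg/L) is target whole-plant concentration (mg/g) times dry mass produced per liter transpired, about 3 g/L for greenhouse lettuce at ambient carbon dioxide. This assumes full recovery, so tissue Mn can fall below target. Plants can still have enough, even when dissolved Mn is undetectable at harvest, so raise it only if tissue analysis shows deficiency.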